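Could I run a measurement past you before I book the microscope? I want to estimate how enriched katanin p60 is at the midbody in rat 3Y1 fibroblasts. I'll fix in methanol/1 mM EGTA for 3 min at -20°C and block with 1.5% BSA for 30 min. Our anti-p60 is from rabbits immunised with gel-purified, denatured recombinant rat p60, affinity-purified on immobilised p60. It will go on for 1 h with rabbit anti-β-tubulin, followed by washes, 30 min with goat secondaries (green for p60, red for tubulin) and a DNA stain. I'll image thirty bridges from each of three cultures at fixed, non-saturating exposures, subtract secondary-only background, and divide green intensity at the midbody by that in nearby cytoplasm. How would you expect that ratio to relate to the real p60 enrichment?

For that ratio to track p60, the green signal has to come from the anti-p60 alone. My first thought is that the midbody is very protein-dense and can attract antibodies nonspecifically. Affinity purification makes that less likely, although it would take p60 depletion to exclude it. But there is a more definite problem even if the antibody is perfectly specific: both of your primaries are from rabbit.

That means both goat secondaries must be anti-rabbit, and neither can tell which primary it is binding. Green will land on anti-p60 and anti-tubulin, and so will red. Could the extra signal be small enough to ignore? I doubt it. Tubulin is far more abundant than katanin, and the bridge contains some of the most tightly bundled microtubules in the cell, so the unwanted signal is concentrated just where you are measuring. You would see bright green bridges and convincing colocalisation even with no p60 there at all.

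Subtracting the secondary-only background won't help, because that control lacks the anti-tubulin responsible. Fixed exposures and ninety bridges will only make the mixed measurement more precise.

I'd switch to a mouse anti-β-tubulin with cross-adsorbed anti-mouse and anti-rabbit secondaries, then check each primary alone with both secondaries. If you can't get one before your session, stain for p60 alone and find the bridges by phase contrast or DIC.

As planned, I'd expect a ratio well above one that mostly reflects tubulin enrichment. It could be higher or lower than the real p60 enrichment, and you couldn't recover that value from the images, so change the staining before you book.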